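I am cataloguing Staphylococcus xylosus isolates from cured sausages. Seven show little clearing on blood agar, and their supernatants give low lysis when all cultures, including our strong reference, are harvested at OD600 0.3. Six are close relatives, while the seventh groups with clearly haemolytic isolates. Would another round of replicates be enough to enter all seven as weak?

Spend that round on denser cultures. Repeats at 0.3 cannot reveal a strain whose activity appears later. This happens in Brachyspira hyodysenteriae even when the plate agrees, though that does not prove it for your species.

Pick a later harvest from pilot growth curves and test both densities with matched strong and weak controls. Begin with the seventh isolate and one of the six. Enter "weak" only for those clearly below the reference at both points. Any that catch up are strong and density dependent, and those awaiting retesting stay unresolved.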